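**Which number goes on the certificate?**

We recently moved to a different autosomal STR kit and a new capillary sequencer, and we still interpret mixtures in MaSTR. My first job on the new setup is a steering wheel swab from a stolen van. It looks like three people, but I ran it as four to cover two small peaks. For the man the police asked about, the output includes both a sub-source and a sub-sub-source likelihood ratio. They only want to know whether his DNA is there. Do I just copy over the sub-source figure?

**Best answer**

No. Use the Overall LR, even though it has been labelled "sub-sub-source". For N unrelated unknowns, it is (1/N) × Σᵢ Πₗ LR(i,l). You hold the man in position i, multiply across all loci l, and then average over positions. That addresses whether he contributed at all.

The "sub-source" figure is the Simple LR, which does not track position. It tends to run higher, probably because he can fit different components at different loci. If your fourth contributor is surplus, expect it to exceed 1 even for someone who left no DNA. That person's Overall LR should stay below or near 1.

Confirm the definitions in your version, then run both three and four contributors and disclose any change in conclusion. Repeat runs should agree within about tenfold.

New hardware does not alter this arithmetic, but the evidence on the size of the inflation is narrow. Measure it with your own kit by comparing non-contributors against known mixtures modelled with one person too many.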